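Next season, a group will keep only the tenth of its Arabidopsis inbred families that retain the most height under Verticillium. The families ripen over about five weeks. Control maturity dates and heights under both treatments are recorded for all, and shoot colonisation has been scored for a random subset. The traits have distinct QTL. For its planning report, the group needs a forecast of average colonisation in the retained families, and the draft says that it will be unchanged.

An unchanged mean assumes that height retention carries no information about colonisation. Distinct QTL cannot ensure this, because selecting on height may also select on development time. The forecast follows by tracing that path.

1. Express three family traits in standard deviations from their means: H, the ratio of inoculated to control height; C, colonisation at first fruit maturity; and D, days to maturity in controls. Controls are needed because infection speeds up slow families disproportionately.

2. Keeping the top tenth of a roughly normal distribution raises mean H by i, which is about 1.75.

3. For standardised variables, a regression slope equals the correlation. The retained families therefore differ in D by i × r(H,D). If slow families are more stunted, this shift is negative, and the group is keeping early families.

4. Each unit of D changes expected C by r(C,D). If timing is the only connection, the forecast is ΔC = i × r(H,D) × r(C,D).

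5. If slow families are also less colonised, the two negative signs cancel. With a product around 0.3, ΔC is about half a standard deviation upward. Multiply by the standard deviation of the original colonisation scores to obtain percentage points.

6. Check for other connections in the plated subset using [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)]. Bootstrap families for intervals on this and on the forecast. If this partial correlation clearly differs from zero, use ΔC = i × r(H,C) instead.

Keeping the healthiest-looking families can thus mildly favour fungal spread. Evidence for these signs comes from a narrow range of greenhouse material, so the report should use the group's own coefficients. Stunting ranks can also shift between seasons, which calls for a repeat with shared reference lines. To improve both traits, the group should measure and select each one.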